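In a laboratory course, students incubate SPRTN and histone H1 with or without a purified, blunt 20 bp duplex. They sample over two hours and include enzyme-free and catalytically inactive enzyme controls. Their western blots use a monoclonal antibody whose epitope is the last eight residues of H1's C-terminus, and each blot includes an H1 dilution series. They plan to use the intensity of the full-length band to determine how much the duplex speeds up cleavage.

**1. When can a western blot make cleaved H1 look intact?**

This happens when the antibody still recognizes a product that runs with the starting protein. Short blunt duplexes mainly prompt SPRTN to remove about 2 kDa from the C-terminus, which leaves most epitopes behind. Detecting that cut requires a signal tied to the tail's tip, such as a terminal dye.

**2. Do these students need a different readout?**

They do not. Their antibody recognizes the last eight residues, which leave with the clipped piece. Shortened H1 contributes no signal even if it migrates beside intact H1, so band loss reports the cleavage and their plan is appropriate.

**3. How should they analyze the blots?**

They should use the dilution series to confirm a linear response, subtract background and express each band as a fraction of time zero. They then fit F(t) = P + (1 − P)exp(−kt), with P as the plateau, and compare k(1 − P) with and without duplex. Reproducibly faster loss with DNA, alongside stable enzyme-free and inactive-enzyme controls, shows activation under these conditions.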